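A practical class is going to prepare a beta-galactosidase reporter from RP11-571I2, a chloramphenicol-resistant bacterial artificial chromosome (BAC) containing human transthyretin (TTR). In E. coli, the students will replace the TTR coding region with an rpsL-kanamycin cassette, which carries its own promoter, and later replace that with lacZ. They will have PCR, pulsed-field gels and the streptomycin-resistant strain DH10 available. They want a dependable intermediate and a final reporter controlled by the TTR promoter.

**1. Which way should each insert face?**

The cassette should face against TTR. It is tempting to align everything with the gene, but in this BAC the aligned cassette design fails and the reversed one gives stable clones. Attach the upstream 50-base homology arm to the cassette's kanamycin end and the downstream arm to its promoter end. The lacZ insert must face with TTR because it depends on that gene's promoter.

**2. When is an intermediate ready for exchange?**

It must first give correct PCR products at both junctions. Because edited and unedited BACs can share a cell, the students then retransform into DH10 on kanamycin and chloramphenicol. After regrowth, the clone must show the expected restriction fragments on a pulsed-field gel and be streptomycin-sensitive. Any clone meeting those conditions is usable, whichever way its cassette points.

**3. Should next year's class reverse the cassette at a different gene?**

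The TTR result does not settle what other genes require. That class should construct both orientations side by side and keep whichever passes the same checks.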